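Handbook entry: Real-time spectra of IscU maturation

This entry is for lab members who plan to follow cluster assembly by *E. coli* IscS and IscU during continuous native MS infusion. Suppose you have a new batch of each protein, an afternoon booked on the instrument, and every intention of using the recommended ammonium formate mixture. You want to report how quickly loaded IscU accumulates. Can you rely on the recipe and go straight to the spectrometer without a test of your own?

No. The formate recipe supports assembly and is the first thing to try, but you need an optical benchmark before interpreting its kinetics.

1. Prepare 200 mM ammonium acetate, 200 mM ammonium formate, and 50 mM Tris with 150 mM NaCl. Make them anaerobic and confirm pH 8.0 with a meter. Acetate, the usual spray buffer, inhibits this reaction, and Tris/NaCl supplies the reference.

2. Run assembly in all three with identical protein and reagent concentrations. The formate recipe gives less optical cluster signal than a typical Tris/NaCl recipe, but those recipes differ in buffer, salt and IscU concentration. That shortfall cannot be assigned to formate itself, so you need a matched comparison.

3. Record absorbance at 456 nm anaerobically for about 25 minutes. The curves show the net cost of each volatile buffer, whether it comes from slower assembly or faster decay.

4. Choose from the curves. Keep acetate if it matches Tris/NaCl. Use formate if it clearly beats acetate. If both lag equally, go to step 7, since swapping one for the other gains nothing.

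5. For formate infusion, use anaerobic 200 mM ammonium formate, pH 8.0, with 10 µM zinc-depleted IscU, 0.2 µM IscS, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT. Copy the whole mixture before varying anything, because it is the combination that is known to work.

6. Report the MS time course as a trend checked against the optical one. Cluster decays over time in formate, and a species' share of the ion signal need not equal its share in solution, so the trace is neither a yield nor a true rate.

7. If neither volatile buffer serves, separate the reaction from the spray. Acetate is suitable for finished cluster, although exchange may remove loosely bound iron. React in Tris/NaCl and exchange timed samples into 250 mM ammonium acetate, pH 8.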